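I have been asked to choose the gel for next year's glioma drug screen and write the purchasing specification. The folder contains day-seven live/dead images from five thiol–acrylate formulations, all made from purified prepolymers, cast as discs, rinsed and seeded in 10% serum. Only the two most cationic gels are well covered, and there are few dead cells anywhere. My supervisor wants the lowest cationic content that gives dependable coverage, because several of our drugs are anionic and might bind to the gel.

I could read a threshold off these counts, but what would it mean? Only the starting materials were purified. Cured gels can still discourage attachment, probably through leftover solvent or free polymer, and high charge hides that. I might specify charge merely to offset poor washing, and burden the whole screen with drug binding. Neutral gels can improve around tenfold with cleaning, so the right specification could be zero. The scarcity of dead cells is no comfort, since cells that never attached were washed away.

So I need a comparison before I order anything. I will recast all five formulations, making sure a neutral gel is included, and dialyze one set of cured discs for several days in plenty of water, replaced daily. These will then get an hour in 70% ethanol. A second set will only be rinsed. A third will be rinsed and given the ethanol, which might itself extract something. I will time the casting for a shared seeding day.

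Everything gets three sterile PBS washes and an hour in medium at 37°C, and I will seed tissue culture plastic too. A count after a few hours will separate attachment from growth. On days 3 and 7, I want live density, spread area and circularity, which is 4π × area/perimeter².

For each treatment I will calculate cationic density over neutral density, then test the charge-by-purification interaction with a two-way ANOVA on biological replicates. If neutral gels catch up, charge is unnecessary for coverage. I will choose the least charged dialyzed gel with good counts and spreading, since weakly charged gels can carry plenty of cells that remain round.

The specification also needs a dialysis time, which I will lengthen until neutral counts level off. Esters hydrolyze, so I must remeasure stiffness and swelling in PBS. Support for all this is limited and the mechanism is unproven, so a move to serum-free medium would mean checking again.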